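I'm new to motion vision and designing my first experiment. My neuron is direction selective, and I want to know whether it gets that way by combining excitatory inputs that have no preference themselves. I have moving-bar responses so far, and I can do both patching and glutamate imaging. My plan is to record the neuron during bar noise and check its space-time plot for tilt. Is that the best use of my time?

Put the imaging first. Tilt reveals timing differences, but inputs with matching timing can be almost as directional in combination if their widths, orientations or surrounds change across the dendrites. Patching merges them and can hide this. Run noise at several bar angles, measure each terminal's shape and time course, and plot those against location along the preferred axis. Check that adding the inputs reproduces separate motion trials, then flatten each gradient to measure its effect. The evidence is theoretical, so use split halves to confirm that your imaging resolves the differences.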